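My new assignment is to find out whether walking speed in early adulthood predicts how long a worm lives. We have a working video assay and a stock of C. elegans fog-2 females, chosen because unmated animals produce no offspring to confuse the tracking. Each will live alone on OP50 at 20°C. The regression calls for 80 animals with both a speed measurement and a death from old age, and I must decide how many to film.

My instinct is to add a few spares for virgins that wander up the wall, but that should cost only around 1%. The larger threat is vulval rupture, which can take over half. Mating them for a day would nearly remove it, yet about half would then be lost to larvae hatching inside. Either way I should count on 40–45% dying of age, so 80 / 0.40 means filming 200. Experience differs between laboratories, so I will first follow a small batch for life, recording every cause of loss.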